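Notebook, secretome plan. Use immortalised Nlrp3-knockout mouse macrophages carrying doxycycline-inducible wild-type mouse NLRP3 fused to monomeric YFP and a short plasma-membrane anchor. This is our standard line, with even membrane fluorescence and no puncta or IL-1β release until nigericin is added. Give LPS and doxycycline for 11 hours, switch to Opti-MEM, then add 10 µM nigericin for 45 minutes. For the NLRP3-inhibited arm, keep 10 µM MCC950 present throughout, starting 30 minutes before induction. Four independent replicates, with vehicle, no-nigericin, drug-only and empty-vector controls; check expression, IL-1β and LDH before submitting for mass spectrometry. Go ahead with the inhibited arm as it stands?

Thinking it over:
The way this arm could fail is if my construct reaches activation by a route that MCC950 cannot block. The drug binds the NACHT domain and holds it closed, so a protein already forced open, by mutation or by crowding at a membrane, could respond poorly. But my NACHT domain is wild type, the YFP is monomeric, and the line shows even fluorescence with no puncta or IL-1β release until nigericin arrives. That is how a resting, normally gated protein behaves. The anchor changes where it waits, and I have no reason to think it bypasses the opening step.

Could induction simply make more target than the drug can cover? At 10 µM I am far above the submicromolar concentrations that normally suffice in mouse macrophages, and the medium holds a large excess over any plausible amount of NLRP3. Dosing before doxycycline also means each new molecule meets inhibitor as it folds. Binding is reversible, so a switch into plain Opti-MEM could matter, but I have specified drug throughout, which includes that switch and the nigericin step.

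Nearly twelve hours of exposure leaves time for effects on other proteins, or on how much construct accumulates, and either could masquerade as inhibition in a secretome. However, MCC950 is not expected to block LPS priming or the doxycycline switch. My expression check would reveal a shift in abundance, and the drug-only samples will show what the compound changes by itself.

Nigericin will still drain potassium and disturb acidic compartments in protected cells, so some proteins may emerge despite complete inhibition. That would be real NLRP3-independent release, which the empty-vector cells let me identify. IL-1β and LDH will tell me whether cytokine release and lysis were suppressed before I spend any instrument time.

I am confident that the arm will do its job, since each plausible failure either conflicts with the line's behaviour or is already covered. I will run all four replicates as written.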